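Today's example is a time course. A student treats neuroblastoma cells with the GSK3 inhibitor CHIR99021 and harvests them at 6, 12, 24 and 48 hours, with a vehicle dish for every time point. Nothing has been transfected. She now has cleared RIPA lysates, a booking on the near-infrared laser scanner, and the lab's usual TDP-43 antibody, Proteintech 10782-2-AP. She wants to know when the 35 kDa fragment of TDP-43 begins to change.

Before she runs anything, she should order the mouse monoclonal Abcam ab57105. You may object that her polyclonal's immunogen overlaps the fragment. It does, yet that antibody can show full-length protein beautifully and miss the scarce fragment. GSK3 inhibition can remove over half the fragment within a day while full-length protein barely moves, so her time course could look falsely flat.

She should probe PVDF with ab57105 at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary. She will probably need an overexposed view to find the fragment, but must measure each band from raw data in which it is unsaturated, watching for spill from 43 kDa. After subtracting local background, she calculates full-length/loading control, fragment/loading control and fragment/full-length, each relative to the time-matched vehicle. These describe soluble protein only.

Now, the evidence for this preference is thin, and laboratories have had mixed results. So try both antibodies on your own vehicle lysate, and ask whether the band would still be measurable at less than half its strength.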